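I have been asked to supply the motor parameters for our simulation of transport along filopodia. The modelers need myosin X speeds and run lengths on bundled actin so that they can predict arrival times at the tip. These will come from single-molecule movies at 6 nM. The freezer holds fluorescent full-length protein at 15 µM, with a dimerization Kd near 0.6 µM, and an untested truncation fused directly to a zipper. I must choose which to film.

A rushed choice of the zipper could give the modelers half the true speed and distort every arrival time. The native protein looks unusable if I assume equilibrium at 6 nM, but my stock is mostly dimers, and they may outlast loading. Kd cannot fix their lifetime, and autoinhibition still leaves an active minority. I will ready each chamber, dilute the full-length stock afresh and load at once, without cargo. Those runs will supply the parameters. Since slow dissociation is unproven, I will also check whether an aged dilution gives fewer runs.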